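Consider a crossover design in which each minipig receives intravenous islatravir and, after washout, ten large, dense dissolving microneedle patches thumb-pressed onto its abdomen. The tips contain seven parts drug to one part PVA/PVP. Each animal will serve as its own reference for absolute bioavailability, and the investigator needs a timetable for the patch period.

Most people would copy the one-day application that works in rats and excised piglet skin. But bioavailability equals the fraction released multiplied by the fraction of that absorbed, and removal ends release. In living minipigs these poorly soluble, high-load tips can need two days or longer to dissolve, so one day yields below 1%. Pairing within animals cannot recover discarded drug.

Two days dissolves most tips, giving about 5–60%. Therefore schedule 48 hours under cover, then divide each animal's dose-normalised patch exposure by its intravenous value.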